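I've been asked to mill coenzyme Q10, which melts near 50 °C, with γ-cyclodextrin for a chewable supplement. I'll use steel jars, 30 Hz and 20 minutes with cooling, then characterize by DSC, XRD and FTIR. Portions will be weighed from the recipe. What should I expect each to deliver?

My three checks all watch the starting solid change. Evidence with one shared weakness can be unanimous and wrong, as when polarization darkens intact eye tissue and the false gap survives every viewing plane.

Here, decomposition could remove the crystals just as inclusion could. If it does, portions will deliver less than I claim, despite convincing traces.

Lipoic acid, also low-melting, can lose about 40% during brief, cooled milling with a cyclodextrin while looking complexed, probably because impacts heat and shear it locally. I can't transfer that figure to Q10, so delivery is unknown until assayed. I'll run HPLC on fresh extracts and an unmilled blend, checking longer extraction and jar rinses if recovery is low. I'll divide each dose by measured loading, and try freeze-drying if much is missing.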